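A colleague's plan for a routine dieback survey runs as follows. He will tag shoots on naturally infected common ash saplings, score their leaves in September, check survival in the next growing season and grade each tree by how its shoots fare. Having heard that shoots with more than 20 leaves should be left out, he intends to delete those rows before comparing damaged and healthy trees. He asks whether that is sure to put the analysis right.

No, it is not a guarantee, although leaving them out of the main analysis is the right default. In these saplings, shoots with more than 20 leaves show less leaf necrosis and much less mortality by the next growing season than other shoots. Most are collar sprouts on severely affected trees, so pooling could flatter the sickest saplings. Ordinary shoots go the other way, with roughly four times the odds of dying on trees with dieback.

The observation comes from few vigorous shoots, which were not matched with ordinary ones, and 20 leaves is a starting value for the cutoff. The cause is unsettled. If the gap reflects when and where sprouts get tagged, for instance as replacements in hot summers with little disease, adjusting for plot and year would be enough. Reporting them separately preserves the information under either reading.

His plan therefore needs two changes. The larger is to grade trees from their crowns, since a crown class stays the same whichever shoot carries the tag. The other is to keep the rows he meant to delete.

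1. Tag the terminal shoots of two reachable lower branches on every sapling.
2. Score crown dieback separately each year, and take the health classes from it.
3. Each September, count total leaves, leaves with lesions and leaf scars per shoot.
4. In the next growing season, mark shoots as living or dead, using missing for those girdled below the annual shoot.
5. Fit the main model to shoots with 20 leaves or fewer.
6. Calculate the excluded shoots' share of the data, leaf necrosis and mortality.

Where vigorous shoots are rare, he should expect the overall average to barely move. He should go ahead with the exclusion, state it in his methods and print the three figures from step 6 beneath his comparison of crown classes.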